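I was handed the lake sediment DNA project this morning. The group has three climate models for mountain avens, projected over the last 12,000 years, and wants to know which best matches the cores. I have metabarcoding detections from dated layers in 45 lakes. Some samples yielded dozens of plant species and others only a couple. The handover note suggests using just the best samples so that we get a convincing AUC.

Before promising that, I need to know where those samples sit. If the long species lists come from places and periods the models call suitable, trimming the rest strips out easy true negatives as well as missed detections. Specificity, AUC and the true skill statistic (TSS, sensitivity plus specificity minus one) could sink while sensitivity and precision climb.

Support for that expectation is slim and comes from fossils, so I will check it here. With thresholds fixed on modern data, I will compare the fraction predicted suitable in rich and poor samples lacking avens. If the rich fraction is higher, trimming will cost specificity. The same comparison among detections tells me whether sensitivity will gain.

Then I will score everything and lift the minimum species count by ones towards ten, logging counts and prevalence and stopping if either class runs short. What I want to learn is whether the three models keep their order. Since nondetections remain doubtful, I will lean on sensitivity, F2 and Sørensen, checked against modern fit, TSS, AUC and an avens-everywhere prediction.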